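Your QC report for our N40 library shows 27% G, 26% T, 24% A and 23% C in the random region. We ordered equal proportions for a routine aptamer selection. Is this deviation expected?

Yes, that is normal, and the library is fine to use for a routine selection. The four phosphoramidites couple at slightly different rates, so an equal mixture commonly gives a little extra G and T at the expense of A and C. Your values are all within two percentage points of the target, and the measurement itself can contribute some of that difference.

The effect on diversity is negligible. An N40 region has about 10^24 possible sequences, and a typical selection samples only 10^14 to 10^15, so essentially every starting molecule will still be unique. I would only ask about resynthesis if a base fell well outside roughly 20 to 30%, or if there were a separate problem, such as a large fraction of truncated product.

Go ahead with your planned input, typically around 1 nmol for the first round. If you amplify the library beforehand, use a large reaction volume and only a few cycles, since overamplification can do more harm than this small skew.

Keep an aliquot of the unselected library and include it when you sequence your later rounds. Using its measured composition as the background, rather than 25% for each base, will help you avoid mistaking the starting G and T excess for motif enrichment.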